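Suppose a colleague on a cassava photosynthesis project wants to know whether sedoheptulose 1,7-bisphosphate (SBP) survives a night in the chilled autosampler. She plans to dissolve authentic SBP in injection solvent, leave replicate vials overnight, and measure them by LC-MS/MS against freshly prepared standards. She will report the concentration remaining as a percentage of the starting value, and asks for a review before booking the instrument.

Check first what is in the vials, because that decides whether a calibrated total answers the question. Here they hold authentic SBP and solvent, with no leaf extract.

The mention of cassava could give a reviewer pause. In cassava and maize leaves, much of the measured SBP can stay unlabelled in ¹³CO₂ while other Calvin–Benson cycle intermediates label heavily. Nobody knows why, but it means that a well-calibrated total can overstate the pool active in photosynthesis. Leaf profiles therefore need analysing with and without SBP, and claims that rest on it need a labelling check.

Her vials have no photosynthetic pool to overstate. She wants to know how much of a known compound remains, which is exactly what calibration provides. She should measure the starting concentration, keep the vials capped against evaporation, and read them the next day within the range of her fresh standards. The percentage remaining is 100 times the final concentration divided by the initial one.

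The plan is sound, and she should run it as proposed.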